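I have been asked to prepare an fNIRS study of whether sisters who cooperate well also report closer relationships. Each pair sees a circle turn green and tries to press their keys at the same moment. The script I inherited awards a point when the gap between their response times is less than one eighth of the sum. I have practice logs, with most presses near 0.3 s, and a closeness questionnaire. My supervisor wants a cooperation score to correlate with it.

Before correlating anything, I need to know what earns a point. At 0.3 s the margin is 75 ms, and quick reactions are naturally similar. Two sisters could ignore each other and win most rounds, so I might be correlating closeness with matching reflexes.

That means changing the game before recruitment. I will measure each response time (RT) in seconds from the cue, setting A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. A point will require |RT1 − RT2| < (A1 + A2)/8. The gap stays raw, since compressing it would cancel the penalty. The 75 ms margin becomes 35 ms.

The sisters also need a reason to slow down. I will tell them that responding fast makes the task harder, keeping the formula and breakpoint to myself. They get 5 s to plan and 6 s to respond, with penalties for premature or missing presses.

Results are mixed across labs, so I should pilot racing pairs against coordinating pairs. If racers win as often, I will tighten the fast margins while keeping the curve nearly continuous.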